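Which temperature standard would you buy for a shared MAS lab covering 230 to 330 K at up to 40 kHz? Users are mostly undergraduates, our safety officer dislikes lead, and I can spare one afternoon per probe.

I'd buy KBr, at 99% purity or better. It is cheap, lead-free, gives a 79Br signal within a few scans near the 13C frequency, and also sets the magic angle. The shift changes by about −0.025 ppm per kelvin, close to linearly over your range.

For each probe:

1. Pack dry, finely ground KBr and record a reference at 2 to 3 kHz with ambient gas of known temperature, where friction is negligible.
2. Measure at about four speeds up to the probe's maximum, using standard gas flows.
3. Repeat at your two commonest speeds for five set points spanning the range, allowing ten minutes to settle. This takes about three hours.
4. Remeasure the reference to check field drift, since 0.025 ppm mimics a kelvin. Leave the shims and field untouched throughout.
5. Post a chart of true temperature against set point and speed, including gas flows and the thermometer used.

Expect repeatability of about 2 K. The 79Br T1, roughly 75 ms at room temperature, gives a drift-proof cross-check using Thurber and Tycko's calibration (up to 296 K), especially at the cold end. Near room temperature T1 is insensitive and can disagree with the shift by several kelvin or more. This varies between labs, so check yours. If they disagree, or users need activation energies, run neat methanol yourself in a sealed rotor at three set points. Adopt its scale if either KBr method matches its span within 1 to 2 K, and otherwise post the range.

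Samarium stannate is a more sensitive lead-free alternative if you can tune to 119Sn, but is harder to source. For wet samples, the water shift against internal DSS is better because it includes RF heating. Keep a labelled KBr rotor for each probe in a desiccator.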